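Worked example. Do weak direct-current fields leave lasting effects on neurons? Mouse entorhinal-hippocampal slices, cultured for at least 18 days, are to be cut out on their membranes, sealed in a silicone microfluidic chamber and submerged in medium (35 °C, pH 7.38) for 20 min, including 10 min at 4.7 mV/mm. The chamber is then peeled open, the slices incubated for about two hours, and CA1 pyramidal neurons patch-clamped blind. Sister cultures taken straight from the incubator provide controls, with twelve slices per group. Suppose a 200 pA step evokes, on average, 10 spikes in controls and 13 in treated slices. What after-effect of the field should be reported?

I have three extra spikes, a 30% increase, so I need to list everything that happened to the treated slices and not to the controls. They were cut out, sealed against silicone, submerged, exposed to the field, peeled free and incubated again. The controls skipped all of it.

Submersion concerns me most. These cultures have spent at least 18 days on a membrane, normally under a thin film of liquid with air just above. Covering them with medium in a narrow chamber lengthens oxygen's diffusion path and washes away their conditioned surroundings. Correct temperature and bulk pH prevent neither. Twenty minutes needn't kill anything to alter activity, channel phosphorylation or input resistance for hours.

Then there is the mechanical handling. Cutting the membrane and peeling off the chamber can flex the attached tissue, releasing glutamate, potassium and ATP. Two hours might allow recovery, but it also gives intrinsic plasticity time to develop. How much would be needed? A few millivolts of depolarisation or a modest rise in input resistance could plausibly turn 10 spikes into 13. Handling could therefore match the whole difference, although I can't predict its direction.

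The silicone itself can absorb hydrophobic medium components and release uncured oligomers. Over 20 minutes, I'd expect that to be minor if it is properly cured. Still, it too touches only the treated group, and blind patching cannot separate any of these exposures from the field.

I would report no after-effect attributable to the field from this comparison. The supported statement is that neurons fired 13 spikes after the whole chamber procedure, against 10 in untouched cultures. The field's contribution could be all, some or none of that. To find it, I'd run sister slices through identical cutting, sealing, 20-minute submersion, peeling and recovery, with electrodes in place but no current, and compare stimulated slices with those shams.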